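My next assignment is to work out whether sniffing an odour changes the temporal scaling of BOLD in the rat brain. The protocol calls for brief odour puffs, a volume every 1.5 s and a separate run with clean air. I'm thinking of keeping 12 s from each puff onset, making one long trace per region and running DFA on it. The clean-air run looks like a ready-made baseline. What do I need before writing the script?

I need a baseline that has been through the same cutting. In human visual working-memory fMRI, joining 10 s phase-locked pieces generally raises the exponent above the intact task run's, and most of the gap from segmented, shuffled rest disappears. That is established for young adults at a 1.8 s repetition time. With rats and different timing, I shouldn't assume that the exponent either rises or survives unchanged. An odour trace compared with uncut clean air would confound smell with assembly.

So I'll join the odour pieces in order, then cut an equal length of clean air into nonoverlapping 12 s pieces and shuffle them. Their order and gaps won't match the odour pieces, which may leave some bias. Both traces get quadratic detrending with windows from both ends. I'll average the fluctuation functions across sessions by region and condition, and fit log-log slopes over the same small scales.

The script will output odour minus shuffled clean air, for the whole brain and each region, and I'll call it a difference between conditions.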